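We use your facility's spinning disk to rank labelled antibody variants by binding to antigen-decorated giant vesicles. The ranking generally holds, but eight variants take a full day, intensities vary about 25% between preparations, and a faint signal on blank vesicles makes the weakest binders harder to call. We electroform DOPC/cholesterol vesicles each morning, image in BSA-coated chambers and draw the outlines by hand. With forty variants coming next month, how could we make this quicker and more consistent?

I'd move to a glass-bottomed 96-well plate with automated imaging and analysis, and normalise everything to a reference antibody on each plate. Your ranking already holds, so the chemistry needs little change.

Automate the outlines first. Add about 0.1 mol% of a spectrally distant lipid dye and detect circles in that channel with Fiji or Python, so that weak binders are found as reliably as strong ones. Measure antibody intensity at the rim minus local background, reject multilamellar or touching vesicles, and validate against a hand-drawn set. Settle sucrose-filled vesicles in osmotically matched buffer, tethering them through a little biotinylated lipid if they drift and your antigen coupling allows it. Saved positions and focus lock should give you 50 vesicles per well in a few minutes.

The 25% variation probably reflects antigen density. Pool each day's vesicles, decorate them in one batch, and make all the films from one lipid mix stored under argon at −20 °C. Fix the incubation time and exposure, and correct for each variant's degree of labelling. Alternatively, a common labelled secondary Fab avoids differences between conjugates.

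For weak binders, mix antigen-free vesicles carrying a distinguishable lipid label into every well, so that each variant has its own blank. Use separate wells if the antigen can transfer. Spin the antibodies, remove free dye and include 0.1% BSA in the buffer. If the blank signal persists and your variants carry membrane-seeking groups, such as added aromatics, try about 3 mol% DSPE-PEG2000 in both vesicle types to shield the bare lipid, checking that your reference antibody still binds its antigen. Call a binder only when it exceeds its blank by three standard deviations of the replicate blank wells.

Rehearse with your existing eight, then screen all forty at two concentrations in duplicate, which fits on two plates with controls. Repeat with a second preparation, treating well medians as your measurements, and titrate only the leaders and close calls.

If microscope time is still limiting, screen on bilayer-coated silica beads by flow cytometry and confirm the best on vesicles.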